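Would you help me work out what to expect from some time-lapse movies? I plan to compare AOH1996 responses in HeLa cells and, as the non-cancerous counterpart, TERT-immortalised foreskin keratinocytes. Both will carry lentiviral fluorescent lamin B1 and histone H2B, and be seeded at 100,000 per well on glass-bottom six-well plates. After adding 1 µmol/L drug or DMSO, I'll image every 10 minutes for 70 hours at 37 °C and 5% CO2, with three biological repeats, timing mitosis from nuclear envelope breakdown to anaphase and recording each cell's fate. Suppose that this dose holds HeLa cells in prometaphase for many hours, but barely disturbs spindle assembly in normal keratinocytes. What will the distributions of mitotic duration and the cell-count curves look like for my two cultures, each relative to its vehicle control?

Let's sketch two plots, mitotic duration and cell number, and connect them. A cell held in prometaphase doesn't produce daughters on schedule, so as an asynchronous culture feeds into that block, growth stalls over about one cell cycle.

Before drawing the keratinocytes, we should ask whether immortalisation makes them respond differently from normal cells. TERT maintains telomeres, and such lines often also lose p16 control, but they generally retain normal spindle assembly and its checkpoint. To change our prediction, immortalisation would have to create a substantial spindle vulnerability, and we have no particular reason to expect that. It is worth confirming that your line carries no viral oncogenes, but I would expect it to follow normal keratinocytes.

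We should also consider crowding. We start at roughly 10,000 cells per square centimetre, and about three doublings could bring the controls near confluence. That might compress late differences, but it won't conceal an arrest lasting hours, so we can compare growth rates over the first 48 hours.

For vehicle-treated HeLa, we draw a tight peak at roughly 40 to 60 minutes. With drug, the distribution moves to many hours and becomes broad. Many cells will probably die in mitosis or slip out without anaphase, so we record those times as separate fates and mark cells still arrested at the end as censored. Keeping only completed anaphases would understate the effect. Their count curve should flatten during the first day and probably decline as cells die, while the vehicle curve climbs. We count cells rather than nuclear fragments.

For keratinocytes, we draw largely overlapping drug and vehicle distributions at roughly 30 to 60 minutes, perhaps with a small tail that ten-minute sampling barely resolves. Their counts should rise close to vehicle. Any clear shortfall despite normal mitoses would point to an interphase effect, which we could see as longer intervals between divisions.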